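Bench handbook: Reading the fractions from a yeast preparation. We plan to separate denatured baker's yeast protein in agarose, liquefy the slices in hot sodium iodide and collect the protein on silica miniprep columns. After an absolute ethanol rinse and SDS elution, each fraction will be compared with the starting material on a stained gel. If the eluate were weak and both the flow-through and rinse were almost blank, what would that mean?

The protein may be bound but failing to elute. That is the probable explanation for this pattern with *E. coli* protein, where reductant in the dissolving buffer substantially improves yield. Yeast needs its own check.

1. Hold off on strengthening binding, since little protein is passing through.
2. Boil the spent membrane in reducing SDS sample buffer. Released protein confirms failed elution, although a blank cannot exclude it.
3. Melt matched slices with and without 1% DTT, because adding it later may not be equivalent.
4. Keep DTT in the dissolving buffer if that eluate is stronger.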